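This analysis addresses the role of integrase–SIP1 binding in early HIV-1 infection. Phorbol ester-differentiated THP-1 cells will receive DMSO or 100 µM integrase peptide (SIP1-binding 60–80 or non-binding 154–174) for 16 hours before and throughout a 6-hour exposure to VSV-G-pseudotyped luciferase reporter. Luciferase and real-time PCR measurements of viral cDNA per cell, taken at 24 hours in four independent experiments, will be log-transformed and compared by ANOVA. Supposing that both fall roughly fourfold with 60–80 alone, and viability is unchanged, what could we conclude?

The peptide concentration, 100 µM for 22 hours, is high enough to raise the possibility that infection falls simply because the cells are stressed. However, a general effect of peptide load should also appear with 154–174, which has the same length, dose and exposure. That control matches DMSO, viability is unchanged and cDNA is expressed per cell, so general toxicity is an unlikely explanation for a fourfold drop.

Provided the ANOVA contrasts separate 60–80 from both controls, we will conclude that it inhibits early infection in a sequence-dependent way. The fall in cDNA places the block at or before the accumulation of reverse transcripts. Because luciferase falls by about the same factor, no additional defect in integration or reporter expression is needed to explain the result. Since only the SIP1-binding peptide is active, this would support a role for integrase–SIP1 binding in efficient viral cDNA synthesis, with competition for SIP1 being the inferred mechanism rather than something these assays measure directly.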